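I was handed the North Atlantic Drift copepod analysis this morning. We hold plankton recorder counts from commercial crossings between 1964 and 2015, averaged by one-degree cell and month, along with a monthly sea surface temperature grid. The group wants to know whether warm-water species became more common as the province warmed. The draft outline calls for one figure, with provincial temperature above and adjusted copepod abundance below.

That figure assumes our tows experienced the province's warming. Did they? I expect regional warming of only a hundredth or two of a degree annually. If routes crept into water one degree colder over fifty years, that would subtract 0.02°C annually, enough to erase it. Adjusting for latitude and month would miss a westward creep. In this province, I should be ready for flat or falling sampled temperatures.

So my first job is to make two tables from the same grid. One contains our visited cell-months, weighted like the copepods, and the other contains every cell-month. Each gets the model temperature = month effect + a × centered latitude + b × year + error. Then I will compare year slopes and intervals. Matching seasonal curves would not settle this.

Route drift is only a plausible explanation, so if the slopes separate, I will plot longitude against year and refit on consistently visited cells. Should the gap remain, I can describe copepod change only at the towed locations, without crediting regional warming. We might simply have started crossing different communities.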